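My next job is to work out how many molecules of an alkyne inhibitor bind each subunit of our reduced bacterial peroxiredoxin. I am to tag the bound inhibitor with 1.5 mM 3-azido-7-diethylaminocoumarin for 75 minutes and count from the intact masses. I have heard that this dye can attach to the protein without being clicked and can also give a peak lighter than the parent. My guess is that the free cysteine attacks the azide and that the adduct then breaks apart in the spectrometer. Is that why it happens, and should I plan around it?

I should plan around it, because the effect is real. Millimolar azidocoumarin modifies reduced bacterial peroxiredoxin within an hour, needing neither copper nor alkyne. One product is assigned as protein plus reagent minus N₂, and the other as protein that has lost sulfur.

My explanation is less secure. Thiol attack that releases N₂ and leaves a sulfenamide is the likely route to the adduct, but activation of the azide by light could give the same mass. Breakdown in the instrument is only a possibility for the lighter species, which might equally form in solution. I therefore cannot dismiss that peak or add it to the adduct's total.

The main danger is that subunits with no inhibitor could pick up dye and inflate my count. These are my steps.

1. I will incubate reduced protein, with no inhibitor or copper, in 1.5 mM azide for all 75 minutes, using the tagging buffer and lighting. A matching tube will get vehicle.
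2. I will desalt both and deconvolute from about 100 Da below the parent upward.
3. I will look for +230.27 Da, which is 258.28 minus 28.01, and for −32.06 Da. Calibration must be good enough to tell the latter from dehydroalanine at −34.08 Da. An empty position at +258.28 Da tells me nothing, since this reaction leaves no adduct with its azide intact.
4. If nothing new appears, I can proceed. Otherwise, I will try blocking the remaining thiols after the inhibitor step and shielding the tubes from light, then repeat the test to learn whether that works.
5. For a dye-only control, I will use the aminocoumarin.
6. I will count only peaks matching the inhibitor adduct plus the full 258.28 Da per tag, allowing for any blocking groups. The average is the sum of each form's inhibitor number multiplied by its fraction of the total signal.

I will tag the real samples only after a clean test. If I cannot get one, I will leave out the dye and count the inhibitor's own mass shifts.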